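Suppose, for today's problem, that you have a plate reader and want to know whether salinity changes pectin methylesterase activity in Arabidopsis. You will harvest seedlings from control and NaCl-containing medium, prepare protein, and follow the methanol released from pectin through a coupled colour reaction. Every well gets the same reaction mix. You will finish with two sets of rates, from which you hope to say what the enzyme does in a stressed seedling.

Look at that shared reaction mix. The seedlings experience different salt concentrations, but their enzymes are tested at just one, so your rates describe extractable activity.

Why should you care? Salt stimulates this plant enzyme in vitro. In gel assays, treated and control seedlings yield similar activity, while adding sodium salt to the gel raises it sharply. The treated seedlings also yield soluble pectin with stronger de-esterification signals. Their existing enzyme might be working faster, or already de-esterified pectin might just dissolve more readily.

So take a single control extract and assay it with and without an extra 100 mM NaCl, keeping volumes equal and giving each condition a boiled blank. Run that pair on pectin gels as well as in your reader. Diffusion may contribute to the gel response, so its size needn't carry over.

Then go to the wall. Make hot-water extracts of alcohol-insoluble residue from both groups, dot equal amounts of sugar, and probe with JIM5 and with 2F4, which requires calcium. However alike your rates look, withhold "no effect" until you have seen those blots.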